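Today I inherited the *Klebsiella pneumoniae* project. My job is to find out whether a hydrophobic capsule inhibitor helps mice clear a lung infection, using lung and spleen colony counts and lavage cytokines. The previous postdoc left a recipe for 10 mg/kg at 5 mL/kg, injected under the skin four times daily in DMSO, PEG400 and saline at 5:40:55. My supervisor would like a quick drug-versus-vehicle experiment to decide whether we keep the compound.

A quick experiment could make me discard a compound that works. DMSO and PEG400 are anti-inflammatory, and this blend can lower organ counts in *Pseudomonas* infection even when injected elsewhere. If it partly treats my control mice, the capsule inhibitor has less to improve, and the matched comparison will understate it. Switching to untreated controls would exaggerate it instead.

I don't know that *Klebsiella* responds the same way, and the animal evidence is narrow, so I must check. I need 10 divided by 5, or 2 mg/mL. I'll try the dry powder in 10–20% w/v hydroxypropyl-β-cyclodextrin, check pH and tonicity, filter it, and verify content and stability. Then I'll follow my strain's growth with and without that vehicle, at equal nutrient levels, looking for any slowing.

What matters most is a pilot in infected mice, comparing vehicle with the same volume of saline four times daily. I'll go ahead only if counts and cytokines move little relative to the benefit I expect. Both control groups will stay in the final experiment.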